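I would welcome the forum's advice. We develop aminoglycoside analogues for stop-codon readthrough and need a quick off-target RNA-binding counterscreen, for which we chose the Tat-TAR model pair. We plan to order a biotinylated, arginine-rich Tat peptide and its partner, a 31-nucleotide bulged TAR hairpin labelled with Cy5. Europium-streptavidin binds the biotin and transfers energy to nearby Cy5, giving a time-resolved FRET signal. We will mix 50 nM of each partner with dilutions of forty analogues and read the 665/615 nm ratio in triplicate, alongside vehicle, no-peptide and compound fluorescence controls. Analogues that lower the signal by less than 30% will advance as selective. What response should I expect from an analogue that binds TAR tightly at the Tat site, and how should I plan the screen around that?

Your ratio falls when Cy5 moves away from europium. For binding to register, the analogue must therefore occupy TAR and also make the RNA leave the peptide-streptavidin complex. The question is whether the first can happen without the second.

Optical interference could hide a fall, but the delayed ratiometric reading and your fluorescence controls largely cover that. Having both partners at 50 nM could blunt competition, but a tight binder should overcome this across a generous dilution series, provided its binding and the peptide's are mutually exclusive.

That proviso is harder to defend. Arginine-rich Tat peptides are known to bind RNA electrostatically as well as recognising the bulge. A peptide evicted from the bulge could settle on the stem or loop, helped by neighbouring peptides on the same streptavidin. Your hairpin is only about 4 to 5 nm long, while europium transfers energy efficiently to Cy5 over roughly 5 to 6 nm. A complex holding RNA, analogue and relocated peptide could thus be nearly as bright as the original.

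Would the analogue's positive charge prevent this? At high concentrations it may coat the RNA and release the peptide, but one bound aminoglycoside offsets only about five of thirty phosphates. Any fall could then track charge more closely than affinity for the site. Your no-peptide control shows what complete separation looks like without showing that site occupancy produces it, and competition with unlabelled TAR would have the same limitation.

I would therefore expect that a tight binder may give only a shallow fall, quite possibly under 30%. Clean displacement remains possible, and I cannot say confidently which will occur, but your rule turns this risk into advancing the very compounds you want to reject.

Use the FRET screen only to flag compounds. Before advancing any that pass, titrate them against TAR without peptide, for example using a hairpin with 2-aminopurine at the bulge, in physiological salt and with neomycin as a known binder. Call an analogue selective against TAR only if it also shows little direct binding at concentrations relevant to readthrough.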